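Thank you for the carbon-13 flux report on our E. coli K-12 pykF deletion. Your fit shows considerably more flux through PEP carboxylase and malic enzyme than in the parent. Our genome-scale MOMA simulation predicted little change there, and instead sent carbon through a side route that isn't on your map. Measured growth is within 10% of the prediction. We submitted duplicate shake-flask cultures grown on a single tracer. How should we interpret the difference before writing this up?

I'd give the labelling result more weight. PEP carboxylase, malate dehydrogenase and malic enzyme form a known bypass of pyruvate kinase in pykF mutants. MOMA only finds the smallest flux adjustment, and matching growth doesn't validate its route.

However, our fit can't exclude a route missing from its map. Send us those reactions so we can refit with them included, and check that the parent and mutant confidence intervals separate, since one tracer can resolve malic enzyme poorly. Meanwhile, rerun MOMA with the parent's fitted fluxes constraining the reference, then with the side route blocked. Little change in growth would mean the growth match says nothing for that route.

If the new reference still gives the side route, check equation scaling, since larger coefficients make a reaction cheaper for MOMA. See whether the route survives minimising changes in metabolite turnover (each metabolite's total production), where scaling cancels.

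If the bypass holds, report it as supported by duplicate, single-tracer cultures. If both routes fit, use a complementary tracer or delete the side route.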